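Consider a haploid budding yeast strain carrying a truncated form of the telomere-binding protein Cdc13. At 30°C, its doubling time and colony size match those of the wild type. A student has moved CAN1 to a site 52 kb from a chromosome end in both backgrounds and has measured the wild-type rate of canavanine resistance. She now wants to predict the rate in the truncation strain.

Predicting an unchanged rate could leave her about fourfold too low. Even in a vigorous culture, a few poorly capped cells can resect more than 70 kb, and their exposed single strands can supply most mutations. The fold increase is roughly 1 + p(h − 1), where p is the fraction of surviving divisions exposing the gene and h its relative mutability when exposed. Expect around fourfold near 50 kb and no excess by 90 kb. These guides rest on one allele and arm, so measure rates at several distances, including one beyond 90 kb.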